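A hasty reader, told that glutaraldehyde barely reacts with double-stranded DNA, would conclude that fixed proteins must drop their DNA in a detergent gel. With mildly fixed p53 protein on cold gels, that is wrong. Short labelled DNA stays in the protein bands, although how it is held is unknown.

The same reader would avoid soaking a rat eye in formalin before measuring its drug content. Yet a brief soak makes the layers easier to separate, and pigmented eyes lose little drug, for reasons still unclear. Albino tissues lose more, so recovery needs checking for each drug and strain.

In each case the signal can stay put through a treatment expected to release it.

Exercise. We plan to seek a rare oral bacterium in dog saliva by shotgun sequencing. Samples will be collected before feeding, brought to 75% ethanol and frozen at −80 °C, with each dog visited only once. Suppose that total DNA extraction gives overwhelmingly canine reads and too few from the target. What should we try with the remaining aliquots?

Solution. Once more, earlier processing appears to forbid a useful method, and the expected loss may be exaggerated. Ethanol takes the place of detergent or formalin, and bacterial DNA that of the retained probe or drug. Believing that this DNA must now be exposed, we would never try digesting away the dog DNA, and might report carriers as negative.

In milk stored this way, selective host lysis with HostZERO can leave a Gram-negative species detectable at a few tens of cells per millilitre. The cause is unknown, and the albino eyes warn that retention varies, so success in saliva is only a suspicion.

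Test depletion next. Spike spare saliva with the target before preserving it, and leave some unspiked. Pellet both, remove the ethanol thoroughly, resuspend in PBS, and process portions with and without depletion. Add a blank for each kit, since reagent DNA can pass for enriched Pseudomonadaceae. Commit the remaining aliquots if depletion lifts target reads per million above the undepleted value and well beyond the controls.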